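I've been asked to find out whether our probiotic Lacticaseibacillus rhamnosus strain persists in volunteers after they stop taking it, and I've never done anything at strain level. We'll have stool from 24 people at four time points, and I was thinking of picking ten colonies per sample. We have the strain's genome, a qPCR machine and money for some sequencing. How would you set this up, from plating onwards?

I'd make strain-specific qPCR on stool DNA your main measurement and use culture to show that the strain is alive. Ten colonies alone would miss a strain making up 10% of the plate's population about a third of the time.

Design the assay first. Compare your genome with public L. rhamnosus genomes and choose two unique regions, avoiding plasmids and mobile elements. Test them against several other rhamnosus strains, then spike negative stool with tenfold dilutions of yours to establish the detection limit. If timing is flexible, sample at baseline, at the end of dosing, and about two and six weeks afterwards. Have volunteers avoid other probiotics, which may contain nearly identical strains.

Get stool chilled to the lab within 24 hours and freeze aliquots at minus 80 °C. Homogenise 1 g of fresh stool in 9 mL of peptone saline, dilute tenfold down to one in a million, and spread 100 µL of each dilution on MRS agar with 50 mg/L vancomycin, which rhamnosus naturally resists. Incubate anaerobically at 37 °C for 48 to 72 hours, with your strain alongside for comparison.

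Count and pick ten likely colonies, screen boiled lysates with your assay, and freeze positives in 20% glycerol. That's up to 960 colonies, so pool each sample's lysates and split only positive pools. Also test the growth washed off a crowded plate, which catches what picking misses.

For direct qPCR, extract about 200 mg of stool with bead beating and run duplicates with a standard curve, blanks and an inhibition control. Expect a detection limit around 1,000 to 100,000 cells per gram. For late negatives, enrichment of fresh stool in MRS broth with vancomycin can reveal lower numbers.

Spend the sequencing money on the product strain, each volunteer's last positive isolate and any baseline positives, at about 50-fold coverage. True descendants should differ by only a handful of SNPs. Most people clear probiotics within a few weeks, so late negatives would be unsurprising.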